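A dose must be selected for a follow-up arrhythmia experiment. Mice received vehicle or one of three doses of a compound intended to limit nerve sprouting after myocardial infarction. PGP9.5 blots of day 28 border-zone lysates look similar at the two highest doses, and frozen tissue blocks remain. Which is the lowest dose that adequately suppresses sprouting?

Choose the dose from sections. Cardiomyocytes make most ventricular PGP9.5 (UCHL1) even before injury and drive its rise after infarction, so these bands cannot measure sprouting.

Check fiber preservation in a post-fixed cryosection, then stain matched border regions for PGP9.5, troponin T and tyrosine hydroxylase. Divide fiber area outside myocytes by myocardial area, average per mouse, and compare with vehicle. Take the lowest dose meeting your target with both nerve markers. Evidence for the exact muscle share is sparse, and cell-specific knockout tissue can test it.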